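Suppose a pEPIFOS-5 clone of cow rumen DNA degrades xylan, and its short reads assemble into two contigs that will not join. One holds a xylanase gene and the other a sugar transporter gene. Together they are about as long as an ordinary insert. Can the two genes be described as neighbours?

Work forward from the molecule. Such a clone can be one circle running insert, full vector, second insert, full vector. Short reads cannot span a backbone, so removing vector leaves two contigs. These can total just over 30 kb, exactly as one gapped insert would. Telling the two apart therefore takes reads longer than the backbone. Sequence the fosmid with long reads, assemble with vector retained, and look for reads crossing from one insert through a whole backbone into the other. Call the genes linked only if their contigs join without intervening vector.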